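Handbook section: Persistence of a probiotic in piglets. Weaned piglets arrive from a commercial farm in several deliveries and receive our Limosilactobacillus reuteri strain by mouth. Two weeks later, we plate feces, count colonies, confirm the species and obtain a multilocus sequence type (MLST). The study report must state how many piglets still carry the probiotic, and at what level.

1. Culture every delivery before dosing, and freeze the isolates. Piglets often have their own L. reuteri, and deliveries differ.
2. Pen and analyze carriers separately. Residents may keep the probiotic out while filling the plates, making total failure resemble total success.
3. House undosed piglets from each delivery apart, because screening can miss carriage.
4. Above all, compare recovered colonies with the stock and residents by whole-genome sequencing or a marker shown to distinguish them. MLST reads only a few conserved genes, so a resident can match the probiotic.
5. Test 14 random colonies per piglet to detect a 20% minority about 95% of the time. With n colonies, the chance of missing frequency f is (1 − f)^n.
6. Report the proportion of piglets with confirmed probiotic. Multiply each L. reuteri count by the matching fraction, since the count includes residents.

These reasoned precautions come from limited observations of Staphylococcus aureus in purchased mice. Type your baseline isolates to see whether piglet residents share the probiotic's sequence type.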